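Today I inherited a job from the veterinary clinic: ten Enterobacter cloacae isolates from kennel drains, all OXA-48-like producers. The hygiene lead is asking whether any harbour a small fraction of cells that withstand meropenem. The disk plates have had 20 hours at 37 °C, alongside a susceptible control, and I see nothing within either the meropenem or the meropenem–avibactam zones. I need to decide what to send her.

Colonies of OXA-48-like producers can be invisible inside a meropenem zone at 20 hours yet visible by 40. My ten are therefore undetermined. I will photograph the plates and incubate them to hour 40, then call same-species inner colonies positive and empty zones screen-negative. The control goes along to check for drug decay, and growth in its zone means a rerun. If the avibactam zones stay bare while colonies emerge around meropenem, that suggests enzyme dependence. Support for this timing is limited, so I will check positives by population analysis profiling.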